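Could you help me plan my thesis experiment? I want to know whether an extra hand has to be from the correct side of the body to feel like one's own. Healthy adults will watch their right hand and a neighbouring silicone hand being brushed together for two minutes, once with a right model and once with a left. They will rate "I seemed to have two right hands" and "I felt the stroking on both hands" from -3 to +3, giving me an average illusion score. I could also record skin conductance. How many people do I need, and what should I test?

The most important change is to score those two ratings separately. A left model lowers ownership, but ratings of touch on both hands stay high. If ownership fell by two points and touch did not move, your average would fall by only one, and you could miss an effect that ownership alone would reveal.

1. Add a side-neutral item, such as "The silicone hand felt like my own." This rating also falls with a left model, and it answers the objection that people merely reject the words "two right hands."

2. Declare ownership your primary outcome. You can average the two ownership items, since they measure the same thing. Keep touch as a secondary outcome.

3. Put both models in the same spot beside the brushed hand, and counterbalance their order. Farther away, where the hidden, unbrushed left hand is felt to be, a left model can itself feel owned.

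4. Power for your subtlest comparison. A rough planning value for laterality in ownership ratings is dz = 0.6, meaning the mean paired difference divided by its standard deviation. That needs about 25 people for 80% power. Comparing skin conductance responses when each model is threatened offers an independent check, but the evidence for a laterality effect there is marginal, so assume about 0.4 and allow roughly 50 people.

5. Calculate each person's right-model minus left-model ownership score, and test these differences against zero.

6. To claim that ownership and touch dissociate, calculate the same difference for touch, subtract it from the ownership difference, and test the result against zero. To call touch unchanged, you need an equivalence test with bounds chosen beforehand.

High touch ratings with the left model will show neither ownership nor a failed control. Recruit about 25 people for ratings alone, or 50 with skin conductance, and answer your thesis question from the paired ownership test.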